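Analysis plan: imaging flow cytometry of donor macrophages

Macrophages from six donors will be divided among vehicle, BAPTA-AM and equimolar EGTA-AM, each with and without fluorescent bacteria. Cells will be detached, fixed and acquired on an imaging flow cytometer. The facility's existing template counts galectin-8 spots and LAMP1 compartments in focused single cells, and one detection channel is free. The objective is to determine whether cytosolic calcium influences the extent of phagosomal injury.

Primary endpoint. The free channel will carry galectin-3, which will serve as the damage marker because its recruitment survives chelation. Galectin-8 recruitment can require local Ca²⁺ leakage, so the existing template could classify injured, BAPTA-loaded cells as undamaged.

Acquisition and masks. A pilot will establish a clear, unsaturated galectin-3 response in vehicle. Each galectin will have an independent spot mask, and no gate will require galectin-8 positivity.

Calculation. D will be all galectin-3-positive compartments per cell, or their fraction of total compartments if organelle numbers differ. For each donor and arm, ΔD = mean D(with bacteria) − mean D(without bacteria). Arms will be compared within donors.

Secondary endpoint. Galectin-8 counts, and the fraction of galectin-3-positive compartments carrying galectin-8, will be reported as recruitment responses. The markers will never be pooled.

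Interpretation. Falling galectin-8 with stable or rising galectin-3 will suggest failed recruitment. Preservation under the slower EGTA-AM will point towards fast, local signals, without excluding off-target effects. Release of preloaded dextran will be required to confirm any protection and to assess small lesions that galectin-3 can miss.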